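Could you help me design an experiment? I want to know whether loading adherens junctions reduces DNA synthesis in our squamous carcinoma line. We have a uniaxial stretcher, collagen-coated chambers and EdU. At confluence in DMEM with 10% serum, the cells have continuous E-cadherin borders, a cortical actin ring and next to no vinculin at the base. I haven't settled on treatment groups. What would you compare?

One would normally ask whether the junctions are properly assembled, but continuous borders in normal-calcium medium answer that. Think instead about what else your tool touches. When an intervention sets off a second process that moves the same endpoint the other way, an untreated control cannot separate them, and a working mechanism can look idle.

Your stretcher tugs on collagen attachments before any force gets to a junction. This can turn on focal adhesion kinase (FAK), a promoter of proliferation, and a lack of basal vinculin at rest doesn't exclude it. That is probably why stretch can leave EdU unchanged in cells whose junctions do inhibit growth. The picture from other labs is mixed, so build the check into your design.

Make the decisive comparison with FAK inhibited, and test the junctions under that condition too. Set up static and stretched chambers for vehicle, inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. After about 40 hours at confluence, add PF-573228, initially at 10 µM, and leave it in. Two hours later, apply 20% stretch for six hours, then give 10 µM EdU for two more without releasing it.

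Stain parallel chambers for basal FAK phospho-Tyr925 to see whether stretch raises it and the drug holds it down. Over at least four experiments, look for a stretch-induced decrease that emerges with inhibitor and vanishes with α-catenin knockdown, then confirm it by blocking FAK a second way.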